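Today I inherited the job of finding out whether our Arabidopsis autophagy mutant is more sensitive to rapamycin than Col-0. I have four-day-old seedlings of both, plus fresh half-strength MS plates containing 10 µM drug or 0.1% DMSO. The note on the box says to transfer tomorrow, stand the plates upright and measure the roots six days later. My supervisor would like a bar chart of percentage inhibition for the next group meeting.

Those bars would represent sensitivity only if the drug worked all week. At this concentration on agar, its effect can be gone in a day or two, possibly because it comes out of solution. I could then miss a hypersensitive mutant, since most of the measured root would have grown after recovery.

I therefore need each day's growth separately. I'll dot the tip positions tomorrow and every 24 hours, watching for crystals, then scan with a ruler and measure from dot to dot.

The mutant may grow slowly anyway, and older roots grow faster, so my denominator must match both genotype and day. I'll calculate R as the mean rapamycin increment over the corresponding mean DMSO increment, with errors from replicate plates.

I'm setting my rule now. If R drifts back towards 1, I'll compare both genotypes over days one and two, testing genotype by treatment on log growth with plate in the model. Recovery time gets reported separately.

The evidence for fading comes from wild type on one medium, so my plates may differ. If R stays level, I can keep the totals. Either way, the daily curves go beside the bars.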